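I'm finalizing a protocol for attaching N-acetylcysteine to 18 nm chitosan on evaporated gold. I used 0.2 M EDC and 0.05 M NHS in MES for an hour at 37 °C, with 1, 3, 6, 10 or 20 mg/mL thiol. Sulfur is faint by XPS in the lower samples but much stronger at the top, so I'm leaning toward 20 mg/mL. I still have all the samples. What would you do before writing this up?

Find out whether that top sample still has its coating. Excess thiol seems to lift adsorbed chitosan by bonding to the gold underneath, which would also produce your strong signal.

Start with dry ellipsometry against buffer-only and EDC/NHS-only controls, and requantify your spectra including Au 4f. Thickness below the buffer control, accompanied by increased gold, indicates detachment. Verify that the complete mixtures were near pH 6.5, since acidity also removes chitosan.

Then fit the sulfur region with components near 162 eV for gold thiolate, 164 eV for thiol or disulfide, and 168–169 eV for oxidized sulfur or MES. Exclude samples with thiolate, and exclude thinned samples even without it, because the film starts leaving before that peak becomes visible.

Among those left, scale total sulfur by the 164 eV fraction and use the smallest dose where it stops rising. Check that coating and thiol survive a week in PBS at 37 °C.

Around 4 mg/mL is a sensible first guess, but it rests on limited evidence and weak sulfur signals, so let your own thickness measurements decide.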